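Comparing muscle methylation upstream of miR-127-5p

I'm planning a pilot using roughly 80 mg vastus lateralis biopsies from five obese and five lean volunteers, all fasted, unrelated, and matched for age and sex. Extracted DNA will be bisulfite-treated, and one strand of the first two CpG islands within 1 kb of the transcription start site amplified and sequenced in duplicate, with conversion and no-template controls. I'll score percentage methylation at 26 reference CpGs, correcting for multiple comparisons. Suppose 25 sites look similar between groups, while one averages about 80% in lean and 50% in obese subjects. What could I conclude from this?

What strikes me is a 30-point difference at one CpG while 25 others stay put. Nearby CpGs usually change together, so I want to know what could affect just one position.

Bisulfite sequencing reads a retained C as methylated and a T as unmethylated. But if a volunteer has inherited a C-to-T variant at that reference CpG, the T looks exactly like a converted, unmethylated cytosine on the strand being sequenced. Such variants are especially common at CpGs. Duplicates would reproduce the error, and neither conversion controls nor multiple-comparison correction would identify it.

Could it be large enough? If intact copies are 80% methylated, a heterozygote would read roughly 40% and a TT homozygote near zero. Four variant alleles among the ten in the obese group would give a mean of about 48%. That imbalance is not an everyday event, but with five people per group and 26 sites screened it is quite plausible, and it would explain why the neighbours are unaffected. Individual values clustering near 80, 40 and zero would be suggestive, although miR-127 lies in an imprinted region, so the two alleles need not be equally methylated.

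I also wonder about differences in fibre type, fat or immune cells between biopsies. A 30-point shift would require a large change in composition, and it should move several CpGs, so I find that less convincing.

I could conclude only that the C/T signal differs at one position, and I would suspect a sequence variant before obesity-associated methylation. I would sequence unconverted DNA across the site in all ten volunteers. Bisulfite sequencing of the opposite strand would also help, since the variant appears there as an A in place of G. If the difference persists among people with two intact CpG copies, it becomes a candidate for a larger study, with any effect on miR-127-5p expression still to be shown.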